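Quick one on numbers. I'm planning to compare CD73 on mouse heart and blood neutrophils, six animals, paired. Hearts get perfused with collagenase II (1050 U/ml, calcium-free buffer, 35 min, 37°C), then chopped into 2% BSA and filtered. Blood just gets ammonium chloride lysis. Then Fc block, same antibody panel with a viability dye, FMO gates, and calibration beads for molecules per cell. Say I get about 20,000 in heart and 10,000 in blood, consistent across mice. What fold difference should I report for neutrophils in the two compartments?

The first thing I notice is that only the heart cells meet collagenase, so I have to ask whether digestion could create the gap. Crude collagenase II contains proteases that clip some surface markers. But CD73 is a compact, GPI-anchored protein that generally survives collagenase dissociation well, and 35 minutes is a moderate exposure. The direction matters too: cleavage would lower the heart value, making the measured difference an underestimate. Even a 10 to 20% loss, as a rough allowance, would only move the true ratio to between 2.2 and 2.5.

Could the warm digestion instead push CD73 up? Neutrophils readily mobilise granule proteins such as CD11b during handling. To explain this result, though, they would have to double their surface CD73 in about half an hour. That leaves little time for new synthesis, and CD73 isn't one of the classic rapidly mobilised markers, so I think this is unlikely to account for the gap. Putting one blood aliquot through the same digestion would check both possibilities cheaply.

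I would report about twofold higher surface CD73 on cardiac neutrophils than on blood neutrophils, roughly 20,000 versus 10,000 molecules per cell. I'd subtract each tissue's own FMO background, calculate the heart-to-blood ratio for each mouse, and give the geometric mean of the six ratios with its confidence interval, stating the two isolation methods alongside.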